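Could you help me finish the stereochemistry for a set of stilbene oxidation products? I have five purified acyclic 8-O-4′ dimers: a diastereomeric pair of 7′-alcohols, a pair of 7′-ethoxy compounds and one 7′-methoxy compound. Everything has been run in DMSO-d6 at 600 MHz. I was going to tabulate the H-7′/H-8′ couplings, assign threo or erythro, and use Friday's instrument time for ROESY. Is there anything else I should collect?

Spend Friday on carbon spectra. In DMSO-d6, the threo and erythro couplings of such dimers practically coincide, so the familiar neolignan ranges will mislead you. That holds for your ethers too, and ROESY will not break the tie.

First, run all five at the same temperature and similar concentration, with consistent referencing. Use HSQC and HMBC to tell C-7′ from C-8′, since they trade places between alcohols and ethers.

Next, compare alcohol with alcohol and ethoxy with ethoxy. Within each pair, pencil in threo for the member whose two carbons both resonate higher, usually by 0.5–1 ppm. This is your main evidence.

Then move the alcohols into acetone-d6 and read the splitting of H-8′. Your threo candidate should show around 7 Hz and its partner just under 6 Hz. That check has little precedent, and is unvalidated for ethers, so report any disagreement and leave those labels tentative.

Your methoxy compound stays tentative until you have its partner. Consult published shifts only in the matching solvent, because solvent effects can exceed the difference between isomers.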